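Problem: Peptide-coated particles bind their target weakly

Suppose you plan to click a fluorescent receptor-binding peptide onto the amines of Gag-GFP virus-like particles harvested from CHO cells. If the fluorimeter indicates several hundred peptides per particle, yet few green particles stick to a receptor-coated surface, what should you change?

Most people would add more linker and peptide, then look for a higher bulk reading. That reading cannot show whether the peptide is on VLPs or on extracellular vesicles purified with them. With HEK293-derived Gag-eGFP particles, amine-directed click labelling puts most dye on the vesicle minority and leaves few VLPs detectably labelled. For a peptide and CHO cells, regard the distribution as unknown until you have located the label.

Prepare vesicles from cells given a noncoding plasmid. Match them to your preparation's vesicle concentration, calculated as total minus GFP-positive particles. React both stocks identically, using a peptide fluorophore distinct from GFP and including linker-free controls. Remove free peptide, recount and subtract the controls. If your preparation's total signal divided by its vesicle count approaches the signal per mock vesicle, vesicles alone can explain it.

Then image both colours at super-resolution, treating peaks over 200 nm apart as separate particles. Count VLPs as coated only where the images show peptide. If few are, try genetic display first, allowing for expressed proteins entering vesicles too.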